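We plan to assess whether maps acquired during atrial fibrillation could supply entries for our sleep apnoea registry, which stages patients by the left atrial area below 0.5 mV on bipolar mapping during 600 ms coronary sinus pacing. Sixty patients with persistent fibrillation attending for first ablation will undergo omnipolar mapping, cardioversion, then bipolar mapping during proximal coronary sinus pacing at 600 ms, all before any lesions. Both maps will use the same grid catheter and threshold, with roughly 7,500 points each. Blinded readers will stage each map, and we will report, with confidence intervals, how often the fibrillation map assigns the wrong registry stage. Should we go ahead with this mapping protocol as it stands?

The first map records voltage during fibrillation, when colliding wavefronts and incomplete recovery tend to lower amplitudes. Omnipolar processing pushes the other way by reducing the dependence on electrode orientation. I can't assume these effects cancel at 0.5 mV, and changing both rhythm and method prevents separating them. But the registry only needs to know whether the resulting stage matches its own, so any combined bias is part of what the study measures.

Next comes cardioversion. The shock can shift the patient relative to the mapping geometry, which would trouble me in a point-by-point comparison, but each map is staged by its own low-voltage area. A few patients may not hold an organized rhythm long enough for the second map. That would reduce the paired sample, and the result would describe patients who can be paced, as the existing registry necessarily does.

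Could recent fibrillation alter the paced voltages? It could, but a patient arriving in persistent fibrillation would need cardioversion for an ordinary registry map too. Bipolar mapping during 600 ms coronary sinus pacing is the registry's definition, so I have the right reference, whatever its relation to histological fibrosis. No lesions intervene, the catheter is the same, and roughly 7,500 points per map leave little room for differences caused by sparse sampling.

The areas then become stages. Small differences near a boundary will flip some assignments, but those flips would also occur in real entries and belong in the error rate. Blinding keeps one reading from pulling the other towards agreement. With sixty pairs, I estimate a 95% interval of about ten percentage points either side of a 20% error rate, while no errors would put the upper limit near 5–6%. That is useful precision, and the planned intervals will show its limits.

The fibrillation maps may prove poor substitutes, but I see little risk that this design would conceal it. I would go ahead with the protocol as it stands.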